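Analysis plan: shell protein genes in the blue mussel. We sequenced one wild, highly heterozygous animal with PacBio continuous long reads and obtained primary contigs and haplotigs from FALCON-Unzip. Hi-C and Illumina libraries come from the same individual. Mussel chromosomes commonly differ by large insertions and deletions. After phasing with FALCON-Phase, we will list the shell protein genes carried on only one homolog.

A hasty list would score some genes as absent merely because FALCON-Phase cut them off. Default placement keeps only each haplotig's aligned span, potentially discarding tens of megabases. If minced length falls well below input, allowing for unplaced haplotigs, we will edit the placement script to report each haplotig from zero to its full length, still located by its alignment, and rerun. Merqury should show barely more missing heterozygous read k-mers after phasing than before. We will compare unzip-style haplotigs with the phased primary, because pseudohaplotypes disguise hemizygous regions with copied primary sequence.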